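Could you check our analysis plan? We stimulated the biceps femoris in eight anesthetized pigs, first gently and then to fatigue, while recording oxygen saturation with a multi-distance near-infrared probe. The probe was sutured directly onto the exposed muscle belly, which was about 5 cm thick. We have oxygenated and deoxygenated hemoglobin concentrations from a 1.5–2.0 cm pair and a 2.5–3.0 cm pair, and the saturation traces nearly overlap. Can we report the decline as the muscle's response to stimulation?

Yes, the ordinary analysis suits this preparation. Overlapping traces can mislead when a probe sits on skin, because a few millimeters of subcutaneous fat enter the volume sampled by both pairs and can shrink both declines together. Your probe was sutured to the muscle itself, so there is no overlying fat to dilute the signal. The belly is also thick enough that deeper tissue should contribute very little.

Work through the recordings in this order.

1. Inspect the raw intensities. Exclude stretches where the probe lifted, blood pooled beneath it or the surgical lamps reached the detector, using the same rules for every pig.
2. For each pair, add the oxygenated and deoxygenated concentrations to get HbT = HbO + HbR. Then calculate muscle oxygen saturation as SmO2 = 100 × HbO/HbT.
3. Average SmO2 over a stable window of gentle stimulation and over an equally long window at fatigue. Subtract the second average from the first to get the fall in percentage points.
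4. Subtract the short pair's fall from the long pair's fall in each pig. Give the mean difference and its confidence interval, so that readers can judge the agreement.
5. Use one pair consistently for the main result. Report its mean fall and confidence interval, with the animal as the unit of replication, and show the eight individual values.

You have no need to measure adipose thickness or fit the falls against it, since that layer was outside the light path.

In the paper, describe the direct placement and note that the signal includes myoglobin as well as hemoglobin. You can then present the decline as desaturation of the sampled region of the biceps femoris during stimulation.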